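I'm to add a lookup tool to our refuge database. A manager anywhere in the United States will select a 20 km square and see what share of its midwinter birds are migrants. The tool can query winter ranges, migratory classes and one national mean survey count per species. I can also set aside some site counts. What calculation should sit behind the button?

Multiplying by national mean counts is tempting, but for most winter bird proportions, equal species weights come closer to what people count locally. I'll start with migrant species divided by all species mapped in the square.

I'll regress that and the count-weighted alternative on the migrant share of individuals at sites excluded from the means, checking for high R² and a slope near one. I expect only moderate agreement. Equal weights go behind the button unless counts clearly improve things. If both do badly, I'll request local surveys.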